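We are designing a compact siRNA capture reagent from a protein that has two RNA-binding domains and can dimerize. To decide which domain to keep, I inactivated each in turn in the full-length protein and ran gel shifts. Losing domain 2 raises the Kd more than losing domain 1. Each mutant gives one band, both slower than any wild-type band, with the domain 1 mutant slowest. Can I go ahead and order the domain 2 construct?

Weaker binders giving slower bands may be forming multimers, which could distort either Kd and even reverse your ranking. A single band does not establish 1:1 binding. Before ordering, size all three complexes by gel filtration at three or more protein concentrations covering each binding transition, alongside RNA alone and protein alone. Increasing mass suggests multimerization. Rank the domains by RT ln[Kd(mutant)/Kd(wild type)] only if the stoichiometries agree. Otherwise, express each domain separately, confirm that it is monomeric, and choose by its directly measured affinity.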